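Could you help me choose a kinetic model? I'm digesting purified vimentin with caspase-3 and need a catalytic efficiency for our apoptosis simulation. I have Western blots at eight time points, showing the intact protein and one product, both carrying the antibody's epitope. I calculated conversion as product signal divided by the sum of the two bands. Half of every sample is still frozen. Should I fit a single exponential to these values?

Check the conversion values against a protein stain before fitting anything. Your antibody may respond very differently to vimentin and its product despite their shared epitope, which would distort both the curve's shape and its rate. Support for this effect is narrow, but your frozen samples can settle it here.

Blot and Coomassie-stain equal portions of a partial digest, using linear dilutions. For each form, multiply blot intensity by sequence-derived mass and divide by stain intensity. Divide that form's time-course signals by this factor, recalculate conversion, and verify it against another stained time point. Then try your exponential.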